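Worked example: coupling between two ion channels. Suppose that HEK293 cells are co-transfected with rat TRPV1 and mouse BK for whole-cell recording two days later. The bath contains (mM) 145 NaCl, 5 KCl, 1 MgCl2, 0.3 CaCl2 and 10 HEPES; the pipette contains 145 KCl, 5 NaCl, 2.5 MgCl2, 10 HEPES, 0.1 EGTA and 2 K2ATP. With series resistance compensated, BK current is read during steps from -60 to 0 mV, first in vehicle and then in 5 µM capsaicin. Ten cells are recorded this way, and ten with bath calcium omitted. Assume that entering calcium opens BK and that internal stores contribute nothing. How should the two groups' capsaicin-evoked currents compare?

Capsaicin opens TRPV1 in both groups. At -60 mV this produces an inward cation current, which includes calcium when the bath supplies it. The step to 0 mV brings TRPV1 close to its reversal potential while leaving about 85 mV of outward driving force on potassium. Contamination by TRPV1 current should therefore be small, since a reversal offset of a few millivolts leaves only a small fraction of the current seen at -60 mV.

One concern is whether 0.3 mM calcium is enough, because BK needs roughly micromolar calcium to open appreciably at 0 mV. However, TRPV1 is substantially calcium permeable, 5 µM capsaicin activates it strongly, and 0.1 mM EGTA is too slow to intercept calcium near the pore and is readily saturated by sustained entry. Calcium also continues to enter at 0 mV, even though net TRPV1 current is near zero.

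Conversely, omitting calcium without adding a chelator typically leaves a few micromolar in the bath. That is roughly a hundredfold reduction in supply, so residual entry is unlikely to erase the contrast.

The capsaicin-evoked outward current at 0 mV, after subtracting the vehicle response, should be clearly larger with 0.3 mM calcium and small or absent with calcium omitted. Both groups should retain inward TRPV1 current at -60 mV, which may be larger or more sustained without calcium because desensitisation is reduced.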